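A virologist would naturally assume that integrated HIV copies, being permanent, can be counted whenever convenient. I read that they dwindle in dividing primary T cells, probably because cells expressing viral genes are outgrown. A late count then reflects who persisted as well as how much integration occurred.

My other reading concerned bacteria deprived of a mutation that lets them use a nutrient. Precultured with that nutrient, they sometimes grow on it anyway, probably because fresh compensating mutants have spread. Both populations seem to drift towards members relieved of a disadvantage.

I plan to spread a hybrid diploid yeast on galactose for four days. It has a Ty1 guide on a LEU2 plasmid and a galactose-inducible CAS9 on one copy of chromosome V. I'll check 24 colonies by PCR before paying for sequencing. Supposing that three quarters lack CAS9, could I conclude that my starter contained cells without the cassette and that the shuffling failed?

I will only see cells that managed to multiply under sustained damage, and such a filter enriches whatever ends the damage. Cutting is my equivalent of viral expression or the poorly usable nutrient, and CAS9 loss provides the relief. As with the late viral count, the endpoint can't tell me what was there at the start.

The bacteria remind me that escapers can arise along the way. Here there is something more, which neither reading predicts: cutting raises loss of heterozygosity several hundredfold, so it probably generates its own escapers. Blaming the starter could make me throw away a successful experiment.

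Although the evidence comes from one background, I should expect mostly CAS9-negative survivors averaging about three alterations. A short pulse gives the same yield without killing some 99.9% of the cells. I'll remove the guide plasmid, sequence negatives along with positives, and list the CAS9-removing events apart. My next batch will get two to four hours of galactose and then glucose.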